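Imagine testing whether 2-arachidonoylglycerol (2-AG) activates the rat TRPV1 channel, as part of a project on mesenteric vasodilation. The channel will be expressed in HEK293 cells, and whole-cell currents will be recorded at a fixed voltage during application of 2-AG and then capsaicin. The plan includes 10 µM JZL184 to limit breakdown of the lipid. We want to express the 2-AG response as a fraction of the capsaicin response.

Micromolar JZL184 is the standard choice, but it can mislead in contracted rat mesenteric arteries, where concentrations above 300 nM may cause relaxation unaided. There, the signal is lipid-induced relaxation plus any tone lost to the inhibitor.

Here, current equals channel number times open probability times single-channel current. No term involves tone, because the recording comes from HEK293 cells. Dividing by the capsaicin current cancels channel number, and 10 µM JZL184 does not detectably change that reference current in these cells. Keep 10 µM, subtract the baseline from both currents, and report their ratio.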